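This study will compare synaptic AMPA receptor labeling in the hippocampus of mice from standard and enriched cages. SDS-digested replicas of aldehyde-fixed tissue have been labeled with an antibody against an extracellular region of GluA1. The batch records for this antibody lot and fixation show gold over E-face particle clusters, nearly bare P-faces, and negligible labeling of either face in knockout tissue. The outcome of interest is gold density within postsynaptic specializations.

Analysis will use the exoplasmic face (E-face), as is conventional for an extracellular epitope. Choosing a face can go wrong when the immunogen is the only guide. The Kv4.2 antibody K57/1, for instance, labels the protoplasmic face (P-face) in fixed rodent brain although it was raised against an external loop. Here, the batch records already cover both faces and a knockout under the same conditions, and they place the specific signal where predicted. No additional localization experiments are needed.

An analyst blind to housing will sample dendritic E-faces systematically and outline postsynaptic specializations from their intramembrane particle clusters, regardless of gold content. Only complete, reasonably flat specializations will be included. Gold inside each outline or within 30 nm of its edge will be counted, and that count will be divided by the outlined area in square micrometers. Background measured the same way on knockout E-faces will be subtracted. Densities will be averaged within each mouse, and the difference between housing groups will be reported with a confidence interval that accounts for shared cages.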